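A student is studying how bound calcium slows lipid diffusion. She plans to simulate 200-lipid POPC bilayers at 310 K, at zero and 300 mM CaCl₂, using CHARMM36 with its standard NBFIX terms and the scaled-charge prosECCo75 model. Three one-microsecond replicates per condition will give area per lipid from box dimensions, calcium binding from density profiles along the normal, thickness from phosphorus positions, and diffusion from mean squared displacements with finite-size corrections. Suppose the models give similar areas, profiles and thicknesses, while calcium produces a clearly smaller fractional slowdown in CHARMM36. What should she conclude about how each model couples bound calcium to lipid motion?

The tempting reading is that both models bind the same amount of calcium and that each bound ion slows lipids less in CHARMM36. Similar areas and thicknesses do argue against different overall packing as the cause. The low viscosity of the water model should largely cancel in a fractional slowdown, and box-size effects are similar and already corrected. Sampling noise is also an unlikely explanation if the gap clearly exceeds the spread among replicates.

The weak step is treating a density profile as a measure of binding. A calcium ion arriving from solution can shed water and attach directly to a phosphate, bridge two or three lipids, remain fully hydrated beside the headgroups, or sit there paired with chloride. In a rough, fluctuating interface, these states occupy overlapping heights and can give nearly the same profile. Their effects on motion differ greatly, since a lasting bridge makes several lipids move together while a hydrated visitor barely restrains one.

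The two models could well divide calcium differently among these states. NBFIX weakens binding by increasing the preferred separation of selected ion and oxygen pairs, which penalizes direct contact while leaving the full charge to attract ions toward the membrane. Charge scaling weakens the electrostatic attraction itself, along with the ion's hold on water. CHARMM36 may therefore collect just as much interfacial calcium while keeping more of it separated from lipids by water. That is plausible, although the stated results cannot establish it.

She should conclude only that similar interfacial accumulation produces less slowing in CHARMM36. Before attributing this to coupling, she should use the existing trajectories to classify ions by direct coordination to phosphate and carbonyl oxygens, taking cutoffs from each model's radial distribution functions and recording lipids per ion and contact lifetimes. Fewer or briefer contacts in CHARMM36 would point to different binding, and only if those measures match would weaker coupling become the favored reading.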